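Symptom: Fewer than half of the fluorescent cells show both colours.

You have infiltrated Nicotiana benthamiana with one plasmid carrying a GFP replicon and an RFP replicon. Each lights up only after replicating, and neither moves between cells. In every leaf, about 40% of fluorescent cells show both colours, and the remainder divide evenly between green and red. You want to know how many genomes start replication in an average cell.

Use the standard Poisson conversion, λ = 4 artanh(f), where f is the double-positive fraction of fluorescent cells and λ is the mean number of founding genomes per cell.

This conversion fails when one colour supplies most of the founders, which can happen even with both replicons on one plasmid. Double-positive cells then become rarer, and the estimate can fall to about half the true value. The sign is that one single-colour class clearly outnumbers the other. Yours match in every leaf, so no correction is needed.

1. For each leaf, divide the double-positive count by the count of all fluorescent cells. Leave dark cells out, since some may never have received the plasmid.

2. Convert that fraction. If your calculator lacks artanh, use the equivalent λ = 2 ln[(1 + f)/(1 − f)]. With f = 0.40, λ is about 1.7.

3. Calculate the mean per fluorescent cell, λ/(1 − exp(−λ)), which is about 2.1. With so few founders, many cells draw only one colour by chance, which accounts for the symptom.

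4. Obtain an interval by resampling whole leaves or plants with replacement and repeating the calculation. Cells from one leaf are not independent repeats.

5. Before attributing the low number to replication, confirm that non-replicating reporters are expressed together in nearly all expressing cells. Also compare linked with separate constructs and vary the inoculum tenfold. A steady λ argues against delivery being limiting. Look at the single-colour split in each new condition before converting it.

6. Report both means, their intervals and the green share of one half.

The calculation assumes independent, Poisson-distributed founders and no spread between cells. It counts only lineages that become visible, and it gives an average, so some cells will have had more founders.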